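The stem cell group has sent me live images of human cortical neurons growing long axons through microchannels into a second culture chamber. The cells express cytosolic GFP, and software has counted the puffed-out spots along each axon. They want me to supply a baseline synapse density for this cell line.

These spots, however large, need not be synapses, and the software cannot see synapses between them. Calibrations already differ between labs in fixed tissue, so I cannot assume one fits live cultures.

I should check by fixing imaged axons for electron microscopy, measuring the proportion of spots that are synaptic (p) and the proportion of presynaptic sites detected optically (s). Then I multiply spots per unit length by p / s.

Failing that, I will send raw varicosity density with a sensitivity range over declared values of both, since the errors need not cancel.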